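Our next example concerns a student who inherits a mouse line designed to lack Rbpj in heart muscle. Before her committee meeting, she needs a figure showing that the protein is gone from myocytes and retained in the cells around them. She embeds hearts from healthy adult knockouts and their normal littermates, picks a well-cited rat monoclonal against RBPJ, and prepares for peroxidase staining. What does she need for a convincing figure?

Above all, she needs a normal heart that stains, so she should read the clone number on that vial. If it says T6709, she will probably get two nearly blank pictures. In tissue, that antibody tracks Notch activation, for molecular reasons that remain unsettled. A healthy adult heart has RBPJ but very little Notch signaling. Stronger detection is no dependable cure.

She should use an antibody that sees total RBPJ, such as the Cell Signaling rabbit monoclonal D10A4. She retrieves with heat at pH 9, blocks in 5% BSA, and incubates at 1:300 overnight at 4°C. The secondary goes on for an hour at room temperature, and a mouse α-actinin costain identifies the muscle cells.

What should she see? Control nuclei should be positive, and knockouts should lose myocyte staining while their neighboring cells keep it. Protein loss is one minus the ratio of positive myocyte fractions, knockout over control.

Laboratories do not all report the same behavior, so when your turn comes, put both clones on normal heart and look for yourself.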